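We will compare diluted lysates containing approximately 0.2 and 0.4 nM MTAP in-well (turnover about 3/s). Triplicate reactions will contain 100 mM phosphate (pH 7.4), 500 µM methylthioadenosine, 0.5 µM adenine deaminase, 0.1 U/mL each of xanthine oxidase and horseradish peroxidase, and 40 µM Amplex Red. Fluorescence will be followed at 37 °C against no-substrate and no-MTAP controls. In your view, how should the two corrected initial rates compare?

I start with the expected flux. At 3 per second, 0.2 and 0.4 nM MTAP make about 36 and 72 nM adenine per minute. Both substrates should be near saturation, and even the faster reaction uses only about 2 µM methylthioadenosine in half an hour. At up to two peroxides per adenine, that consumes roughly a tenth of the Amplex Red.

Could the coupling enzymes limit the rate? Xanthine oxidase and peroxidase each have a nominal capacity of around 100 µM per minute, roughly a thousand times the flux, leaving ample room for different unit definitions and subsaturating intermediates. Adenine deaminase is in more than thousandfold molar excess over MTAP. With a rough catalytic efficiency of 10,000 to 100,000 per molar per second, it would give a lag of about twenty seconds to three minutes. That delays the steady slope equally in both samples without capping it.

I also have to consider that this kind of assay, straightforward with purified enzyme, relies on peroxide reaching the peroxidase, whereas lysates bring catalase and thiols. If cellular MTAP is very roughly micromolar, however, these wells represent a dilution of cell contents by thousands. Glutathione would then be around micromolar and catalase around nanomolar or less, against roughly 10 nM peroxidase. To erase the difference, scavenging would have to take most of the peroxide and increase with lysate, whereas I expect a small loss. An adenine spike into each lysate would check recovery if the source is unusually rich in catalase or contains added reductant. The controls cover background from lysate purines and reagents.

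I expect the 0.4 nM sample to give about twice the corrected rate of the 0.2 nM sample, using the early linear region after any lag. At full coupling yield, that is roughly 140 versus 70 nM resorufin per minute.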